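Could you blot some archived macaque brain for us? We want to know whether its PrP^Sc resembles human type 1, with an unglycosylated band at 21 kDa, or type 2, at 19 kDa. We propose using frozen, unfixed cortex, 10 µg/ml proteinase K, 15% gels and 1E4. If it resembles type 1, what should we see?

Fixation is the common obstacle with archived brain, but yours is unfixed.

Our concern is that mobility alone would decide identity, and distinct forms that run alike get mistaken for each other. Some folded single DNA strands, for example, run beside multistranded structures and are misclassified with them.

You might see 19 kDa and wrongly infer type 2. In lightly digested human brain, 1E4 can give that band from type 1 or protease-sensitive abnormal PrP, probably by preferring a short, readily destroyed fragment. For macaque, this remains a suspicion.

Because underdigestion can lower the apparent size, we wouldn't assign a type at your dose. We suggest 0, 5, 10, 25, 50 and 100 µg/ml, with both human types, normal macaque brain and parallel 3F4 blots. We would read the band persisting above 25 µg/ml, where controls are correct. Type 1-like material should show 21 kDa there.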